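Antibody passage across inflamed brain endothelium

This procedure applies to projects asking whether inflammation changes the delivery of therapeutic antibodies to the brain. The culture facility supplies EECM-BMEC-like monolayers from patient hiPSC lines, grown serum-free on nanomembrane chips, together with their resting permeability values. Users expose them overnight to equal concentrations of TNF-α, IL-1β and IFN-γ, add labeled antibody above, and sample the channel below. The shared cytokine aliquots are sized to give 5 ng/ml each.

1. Establish a dose for each line before using antibody. Dilute the shared aliquots to 1, 10, 25, 50 and 100 pg/ml per cytokine, include untreated chips, and expose apically for 16 to 20 hours. Customary ng/ml doses can overshoot a hundredfold or more. Anticipate activation at roughly 10 pg/ml, widespread barrier failure at 25, and missing cells at 50 to 100.

2. Verify coverage while the cells are alive. Search the full membrane by phase contrast and write down whether any openings are bigger than a cell. Antibody passing through a bare patch resembles improved delivery, and after fixation the patch may be mistaken for a staining artifact.

3. Run a one-hour lucifer yellow assay, because full coverage does not guarantee a seal. Use Ps = Ct·V/(Ci·t·A), with Ct the collected concentration, V the collected volume in cm³, Ci the input concentration, t the time in minutes and A the membrane area in cm². Remove the support's contribution with 1/Pe = 1/Ps − 1/Pm, measuring Pm on coated blanks.

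4. Grade every chip. A tight layer has Pe at or below 0.6 × 10⁻³ cm/min, a disrupted layer exceeds 1.5 × 10⁻³, and a leaky layer lies between. Confirm that controls approach 0.4 × 10⁻³ before adopting these limits. Record unmeasurable chips too, since the survivors alone make a dose look gentle.

5. Measure ICAM-1 relative to untreated chips from the same day, and count nuclei in the same fields. Together these show whether the cells responded and remained attached.

6. Choose the condition that fits the question. Begin near 10 pg/ml for activated endothelium, or near 25 pg/ml for a failing barrier, and keep the dosing side constant. These starting values reflect a single line, and cell loss has only been described qualitatively. Repeat the series for each donor and whenever you use serum, flow or a single cytokine.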